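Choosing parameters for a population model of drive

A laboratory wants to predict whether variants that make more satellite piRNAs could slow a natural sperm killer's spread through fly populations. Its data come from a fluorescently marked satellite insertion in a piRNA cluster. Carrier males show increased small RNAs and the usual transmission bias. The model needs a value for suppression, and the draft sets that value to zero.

The forecast depends on whether zero describes the RNAs or merely the construct. A strongly driven marker inside a cluster can conceal suppression even when the RNAs are demonstrably overproduced. Natural variants have no such marker, so the model could wrongly dismiss them. Because this concern derives from just one construct, measure its importance in the line at hand.

Delete the marker by Cre recombination or editing, verify the retained insert by PCR, and cross out any Cre. Remeasure RNAs and transmission beside marked and parental controls of matching background. For at least ten males per genotype, compute D/(D + wN), where D and N count driver and non-driver offspring and w is their ratio from heterozygous mothers. Estimate suppression from the difference between parental and marker-free males.

Cross-check the conclusion by raising production from the satellite itself. Kipferl mutants qualify only when replicated testis sequencing demonstrates increased small RNAs in the assayed genotype, and their broader effects on repeats prevent them from supplying the parameter alone. Even a confirmed zero belongs only to the RNA dose and driver haplotype tested.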